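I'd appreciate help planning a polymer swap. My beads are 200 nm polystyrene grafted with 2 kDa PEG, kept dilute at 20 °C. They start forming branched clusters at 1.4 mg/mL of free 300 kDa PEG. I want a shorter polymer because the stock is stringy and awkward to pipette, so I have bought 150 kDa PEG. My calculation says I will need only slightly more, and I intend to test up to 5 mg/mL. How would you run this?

A hasty answer would see grafted beads and a shorter polymer, multiply your dose by 40–50, and send you far beyond the threshold you want to find. That rough factor concerns replacing 100 kDa PEG with 2–8 kDa PEG. Those small coils are comparable in size to the grafted layer, and may penetrate it or have their attraction masked by its repulsion.

Your replacement is 150 kDa. Its coil radius is around 20 nm, against a layer only a few nanometers thick. Both of your polymers are long, so ordinary scaling is a reasonable guide.

1. Estimate the shift. The hard-sphere contact attraction is about 2πRnδ² in units of kT, where R is the bead radius, n the chain number density and δ roughly the coil radius. Holding it constant makes the onset mass concentration vary approximately as molecular weight to the power −0.18. Halving the chain length therefore gives about 1.6 mg/mL. Scaling by overlap concentration gives about 2.4 mg/mL, and your range covers both.
2. Prepare a 10 mg/mL stock, allowing it to dissolve fully with gentle mixing. This reaches your highest dose when combined 1:1 with beads.
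3. Set up final concentrations of 0, 1, 1.5, 2, 2.5, 3, 4 and 5 mg/mL. Use the same bead concentration as before, because it affects onset.
4. Keep everything near 20 °C. Heating can disperse long-chain flocs, and stronger heating can bring them back, possibly through bridging.
5. Examine the samples by microscopy or light scattering after one day, then at intervals for up to two weeks. Long chains build clusters slowly, and these do not always settle.
6. Add closer doses between the last dispersed sample and the first clustered one. Extend the range modestly if all remain dispersed.
7. Dilute a clustered sample below onset and confirm that the beads come apart, as depletion predicts.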